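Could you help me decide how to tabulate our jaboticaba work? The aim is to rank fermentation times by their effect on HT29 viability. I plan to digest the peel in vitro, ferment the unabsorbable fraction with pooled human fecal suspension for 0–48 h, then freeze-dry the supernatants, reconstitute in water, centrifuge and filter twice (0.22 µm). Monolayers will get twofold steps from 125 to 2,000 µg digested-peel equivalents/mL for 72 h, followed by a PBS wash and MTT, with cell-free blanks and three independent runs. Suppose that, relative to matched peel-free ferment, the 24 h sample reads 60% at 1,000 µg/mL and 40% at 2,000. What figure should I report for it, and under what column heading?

MTT measures the total reducing activity of the cells left in the well, so killing, slower growth and depressed metabolism all lower it. A fecal ferment could certainly be toxic in its own right, since bile salts, digestion salts and microbial metabolites survive freeze-drying and pass a 0.22 µm filter. Your matched peel-free ferment carries that background, however, so the further drop reflects adding peel, including whatever the bacteria make from it. The comparison would fail if the control itself destroyed most of the monolayer, which would be obvious from its raw absorbance. General toxicity from the peel products would undermine a claim of selective antiproliferative action, but it is a legitimate part of the effect on viability that you want to rank.

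Peel polyphenols can also reduce MTT directly, and the pigments can absorb near the formazan wavelength. The PBS wash removes most of this material, and the cell-free blanks cover what clings to the plastic, so the remainder is unlikely to move the midpoint much. Drying and filtering may lose some volatile acids and phenolics, but all samples get the same handling, and your unit describes the peel input without assuming complete recovery.

Your readings bracket 50%, which lies halfway between 60% and 40%. Interpolating on log dose gives 1,000 × √2, or about 1,414 µg/mL. Report approximately 1,400 for the 24 h sample under the heading "IC50 for HT29 viability (MTT, 72 h; µg digested-peel equivalents/mL)", with a footnote defining it as the concentration that halves the signal relative to matched peel-free ferment. For the final table, estimate it from each run's dilution series and give the geometric mean with its spread. Enter ">2,000" for any fermentation time that never reaches 50%, and rank lower values as more potent.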